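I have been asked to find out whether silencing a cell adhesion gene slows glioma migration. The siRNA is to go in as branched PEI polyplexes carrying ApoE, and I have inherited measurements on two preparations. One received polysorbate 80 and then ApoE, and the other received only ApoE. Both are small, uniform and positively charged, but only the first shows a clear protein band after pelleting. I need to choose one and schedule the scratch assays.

A migration result means nothing unless the siRNA gets inside, and none of these measurements tells me that. The clear band is tempting, but polysorbate precoating, useful on solid nanoparticles, can wipe out polyplex uptake while increasing ApoE binding and leaving size and charge looking normal. I could wrongly conclude that the gene is irrelevant.

I will start from the surfactant-free version. That means complexing at N/P 7 in 10 mM HEPES, pH 7.2, for 30 minutes, then adding ApoE to 12.5 µg/mL for an hour at room temperature.

Before any scratches, I will give cells 50 pmol labelled siRNA per well of a 24-well plate for 24 hours without serum. After trypan blue quenching, flow cytometry will compare it with uncoated polyplexes and free siRNA. The evidence behind this choice is narrow, so my cells need that check.

Then I must confirm knockdown. ApoE helps PEI only slightly, and silencing may be negligible. If so, I will try a more hydrophobic polymer, which should gain more. Migration assays wait until the target is down.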